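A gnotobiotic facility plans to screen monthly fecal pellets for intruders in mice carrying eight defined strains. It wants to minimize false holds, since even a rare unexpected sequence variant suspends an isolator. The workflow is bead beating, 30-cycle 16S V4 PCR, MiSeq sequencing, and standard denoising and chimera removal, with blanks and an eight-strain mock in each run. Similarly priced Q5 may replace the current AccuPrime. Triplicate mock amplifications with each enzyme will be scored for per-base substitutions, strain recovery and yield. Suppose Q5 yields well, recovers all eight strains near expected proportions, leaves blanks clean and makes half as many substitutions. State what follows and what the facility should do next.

An isolator is suspended when an unexpected sequence survives the whole pipeline, so the number that matters is how often that happens in a sample with no intruder. Halving substitutions need not lower it. Denoising already absorbs most scattered base errors into their parent sequences, and some of those errors come from the MiSeq regardless of the enzyme.

The same favorable Q5 result could come from an enzyme that makes more chimeras. Over 30 cycles, incomplete products can prime on another strain's template through conserved stretches of 16S. Every base in the resulting hybrid may be copied correctly, so a substitution score can miss it or discard it. A small chimeric fraction barely shifts strain proportions, adds to yield, and cannot form in a blank without template. Chimera removal catches many hybrids but can miss those from similar parents or with multiple crossovers, and one survivor is enough for a hold. Whether Q5 is worse here is unknown, because chimera formation depends on the enzyme and cycling conditions and does not simply track fidelity.

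Had Q5 shown no improvement in substitutions, that would not have ruled it out either, since sequencing errors could mask the difference while it produced fewer false variants. The results do dispose of other concerns. Good yield and balanced recovery argue against poor amplification or strain dropout, and clean blanks argue against reagent contamination. Q5 therefore amplifies this community well and copies it more accurately, but has not been shown to reduce false holds.

The facility should keep AccuPrime for now and run the existing triplicate reads from both enzymes through its production pipeline at equal, routine depth. It should count the surviving variants that match no known 16S copy of the eight strains, including chimeras, which requires no new sequencing. If Q5 consistently leaves fewer, it should switch. If Q5 leaves more, or the two are indistinguishable, it should stay with AccuPrime, since the substitution rate alone gives no reason to change.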